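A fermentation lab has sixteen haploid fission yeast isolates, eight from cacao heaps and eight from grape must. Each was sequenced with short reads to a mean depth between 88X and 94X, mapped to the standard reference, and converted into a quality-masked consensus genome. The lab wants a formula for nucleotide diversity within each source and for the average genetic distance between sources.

Suppose two isolates differ at a fraction d of their sites. If both are called at L representative positions, including invariant ones, the expected number of differences is K = dL. Thus K/L estimates d.

Calls come from reads, however, and true differences can go missing or be called as reference. Let r be the factor by which this reduces the observed distance, so that the expected value of K/L is rd. Because r falls at low depth, a ratio between two groups estimates (r₁d₁)/(r₂d₂). When some genomes are shallow and others deep, the factors differ, and one must select genomes above the depth where distance levels off.

Here every isolate lies between 88X and 94X. Depth is high and practically equal, so its contribution cancels. No depth cutoff or correction is needed, and the ordinary estimators apply to all sixteen genomes.

Calculate K/L for each pair. Each source has 8 × 7/2 = 28 pairs, giving π = Σ(K/L)/28. The 64 pairs between sources give Dxy = Σ(K/L)/64.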